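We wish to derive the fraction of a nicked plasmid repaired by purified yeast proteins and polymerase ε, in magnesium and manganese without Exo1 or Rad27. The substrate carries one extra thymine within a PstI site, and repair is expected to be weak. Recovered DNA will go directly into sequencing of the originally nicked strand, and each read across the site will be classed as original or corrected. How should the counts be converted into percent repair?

Begin with what can produce a positive signal. Let N molecules be scored, of which R are repaired.

In a digest, the positives include the R restored sites plus some number B of unrepaired molecules. These break because PstI nicks their insertion-free strand while the other strand already has a nick nearby. Assuming that every restored site is cut, apparent repair is 100 × (R + B) / N. When R is small, B matters, which is why digest assays favor a CC mispair and need a control lacking only polymerase.

Here, a positive is instead a read with the corrected sequence. The DNA never meets PstI, and a nick alone does not rewrite a strand, so B does not enter the count. Nor does polymerase ε restore the site by strand displacement, as polymerase δ can.

Let C be the corrected reads and U the original reads. Assuming, as usual, that reads sample the strands evenly, C / (C + U) estimates R / N.

Keep the +T substrate and report 100 × C / (C + U), with no adjustment for PstI cleavage.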